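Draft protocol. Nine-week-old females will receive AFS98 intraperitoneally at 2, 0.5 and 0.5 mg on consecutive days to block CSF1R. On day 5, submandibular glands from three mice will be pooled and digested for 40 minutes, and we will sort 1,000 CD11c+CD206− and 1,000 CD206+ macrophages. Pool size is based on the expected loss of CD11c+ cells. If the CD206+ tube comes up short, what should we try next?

Comments. The pool is sized on one population's response, although two must be collected. Established populations needn't respond alike to losing a shared signal, so either may become the bottleneck.

A short tube would invite harsher digestion, but the cells may really be gone. CD206+ macrophages are relatively spared in some labs, yet both subsets can fall markedly on this schedule, not necessarily equally. Why results differ is untested, so check yours.

1. Count both subsets per gland in a few treated and isotype mice.
2. Stain sections for IBA1 and CD163. Loss there indicates depletion, while preserved cells point towards poor extraction.
3. Meanwhile, budget for 5–20% retention of both.
4. Divide 1,500 cells, which includes a 1.5-fold margin, by each measured yield per treated mouse. Round up and pool the larger number.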